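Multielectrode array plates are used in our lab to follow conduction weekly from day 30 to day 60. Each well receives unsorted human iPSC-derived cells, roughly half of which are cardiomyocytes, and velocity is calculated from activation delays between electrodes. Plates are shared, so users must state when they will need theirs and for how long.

1. Book plates so that you can seed on differentiation days 12-18. Beyond about day 20, dissociated cells tend to regroup into weakly coupled islands, which distort electrode delays.
2. Keep cells on the array through day 60, recording no sooner than 10 days after seeding. This allows recovery and ageing without another dissociation.
3. Seed all groups at the same age, since matching recording days alone leaves them incomparable.
4. Pilot unfamiliar lines by seeding on days 14, 18 and 24 and recording on day 40. The window comes from limited optical evidence.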